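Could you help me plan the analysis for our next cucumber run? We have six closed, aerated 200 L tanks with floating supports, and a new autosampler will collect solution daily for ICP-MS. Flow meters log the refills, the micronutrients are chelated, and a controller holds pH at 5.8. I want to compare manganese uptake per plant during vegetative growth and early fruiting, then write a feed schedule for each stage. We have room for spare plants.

Each point on your concentration curve will reflect what was added, how much water remains and everything that removed Mn from solution. The instrument cannot tell whether plants did the removing. The share of depleted Mn that never appears in tissue runs from none to more than half, and it can be large despite chelation, steady pH and good balances for other nutrients. It can also change with growth stage, so an apparent jump in demand at fruiting could mislead you.

Build the comparison around harvests.

1. Take whole plants from every tank at transplanting, at the end of vegetative growth and at the end of early fruiting.
2. Separate young leaves, mature leaves, stems, roots and fruit, and keep any prunings. Dry, weigh and analyze each fraction. Do not assign missing Mn to the roots by subtraction, as they may contain little.
3. Multiply each dry mass by its concentration and add the products. The increase per plant between harvests is that stage's uptake.
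4. Assay the fresh solution, and total the inputs from the first fill, refills and pH dosing.
5. At each harvest, calculate recovery as (cumulative uptake in the tank + solution concentration × volume) / total input, counting plants removed earlier. Do this for several elements.
6. If most recover 90 to 110% and Mn is low, list the gap as unaccounted for. Its cause is unsettled, though analyzing an acid rinse of the emptied tanks may help locate it. If everything deviates together, check volumes and drying. If one element exceeds 110%, look for excess in the fresh solution.
7. Set each refill concentration (mg/L) to target whole-plant concentration (mg/g) × your measured dry mass gain per liter transpired (g/L). Increase Mn only if tissue shows a need.

For intervals without harvests, label depletion as maximum possible uptake and leave it unscaled.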